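Marker staining is meant to tell stem-cell laboratories which batches of pancreatic progenitors will become insulin-making cells. Yet batches rich in both standard markers can yield very few, possibly because their development has veered towards intestine. Protocols must be judged on final yield, since any early credential can overstate success when further requirements remain.

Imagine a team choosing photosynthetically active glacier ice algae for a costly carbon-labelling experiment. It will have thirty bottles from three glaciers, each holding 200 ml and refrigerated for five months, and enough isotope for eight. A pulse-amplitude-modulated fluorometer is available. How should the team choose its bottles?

The tempting credential is Fv/Fm, a quick measure of photosystem II's potential efficiency after a rest in darkness. It corresponds to the progenitors' markers, while sustained electron flow in light corresponds to their final yield. Choosing on the ratio could waste isotope on idle cells.

After months in storage, these algae can match active field populations at about 0.5 and still have no measurable electron transport. Give each candidate a rapid light curve just before selection: nine 20-second steps, reaching about 3,500 µmol photons m⁻² s⁻¹. Choose among those with measurable transport, favouring the highest maximum rates. Any bottle checked by ratio alone should be listed only as retaining variable fluorescence.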